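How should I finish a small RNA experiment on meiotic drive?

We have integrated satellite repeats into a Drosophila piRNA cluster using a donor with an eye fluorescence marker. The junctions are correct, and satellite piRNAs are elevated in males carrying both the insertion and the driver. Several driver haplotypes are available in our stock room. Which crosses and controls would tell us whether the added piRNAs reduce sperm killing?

Best answer: Most people would now score the fluorescent line, taking elevated reads as proof that the manipulation worked. That risks a false negative. A strong marker promoter within a heterochromatic cluster may yield RNAs that can be sequenced but do not act. The mechanism is untested and the evidence comes from one construct, so check it directly. The first step matters most.

1. Get rid of the marker. If loxP sites flank it, cross to Cre, keep marker-negative chromosomes, and cross Cre out. If they do not, delete it by editing or rebuild the allele. Verify marker loss and insert retention by PCR.

2. Put the parental, marked, and unmarked chromosomes into the same background, with the unmarked one as your decisive test. Sequence small RNAs from each assayed genotype. Look at the host cluster too, since insertion can lower its output. An unmarked empty insertion controls for that.

3. Score at least ten males per genotype and adjust for survival. Obtain w, the ratio of driver to non-driver offspring, from heterozygous mothers, in which sperm killing cannot occur. For a father with D driver and N non-driver offspring, corrected transmission is D/(D + wN).

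4. Boost the RNAs from their native locus as well. Kipferl knockout may do this for complex satellites, but its effect on testis small RNAs is unsettled. Ovary data and RT-qPCR of transcripts are insufficient. Require a rise in replicated small RNA libraries from testes of your assayed genotype before counting it. Even then it is only supporting evidence, because other repeats respond.

5. Use several of your haplotypes, checking whether each depletes the RNAs against a non-driving control with equal repeat copy number. One that does not deplete them may not respond.

If drive weakens only after marker removal and the native manipulation agrees, the marker probably hid the effect. If the unmarked allele raises the RNAs and still changes nothing, limit your negative claim to that dose and haplotype.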